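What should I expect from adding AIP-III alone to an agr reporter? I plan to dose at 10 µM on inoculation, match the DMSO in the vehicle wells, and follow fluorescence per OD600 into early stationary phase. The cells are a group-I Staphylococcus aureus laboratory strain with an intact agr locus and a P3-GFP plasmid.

Solvent effects are the usual worry, but your matched vehicle accounts for those. The larger question is whether a ligand's known behaviour applies in the cell that reports it. When a receptor is moved into another species, its responses can change in size and even direction. In a Bacillus subtilis receiver carrying AgrC-I, for instance, AIP-III alone activates, for reasons still unknown.

That difficulty requires a change of host, and you have none. Your AgrC-I sits in group-I S. aureus, the very setting in which AIP-III is an established inhibitor. The intact locus also supplies AIP-I, so there is activation to block.

Run it as planned. Expect the vehicle wells to brighten as the cultures become dense, and the AIP-III wells to stay dimmer.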